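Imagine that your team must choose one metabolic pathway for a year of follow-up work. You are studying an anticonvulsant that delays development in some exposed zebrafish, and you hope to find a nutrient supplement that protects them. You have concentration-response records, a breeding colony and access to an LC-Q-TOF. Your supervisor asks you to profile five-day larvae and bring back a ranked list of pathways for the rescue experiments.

Your ranking depends on what goes into each tube. Grind thirty larvae together, and the disturbed metabolism of a few very sick animals can pass for the drug's typical effect. So give every larva its own score and its own tube. With a sensitive instrument, ten larvae may yield no more usable features than one.

Laboratories differ on this, so begin by running one, two and ten per sample. Combine animals only if singles clearly sacrifice filtered features or metabolites your pathways require.

Next, select roughly three concentrations with 1–20% lethality, watching also for serious effects such as hatching failure. Raise about 16 embryos at each, one to a well, beside vehicle-treated clutchmates. Score the survivors, freeze them separately, and take 8–12 per condition, spanning normal and abnormal.

After freeze-drying, bead-mill each in 500 µL of 80% isopropanol and spin it down. Initially inject 20 µL on reversed-phase and 4 µL on HILIC, in positive and negative modes. Your only pool is a reference of leftover controls, diluted to one larva equivalent. Each batch carries about five aliquots of it, blanks and a 50–200% dilution series.

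Now filter, and be prepared for fewer than a tenth of features to survive. Require a reference median at least 2.5 times the blank median, a rising dilution response with R² above 0.64, a reference relative standard deviation under 60%, and presence in at least 80% of dilution and biological samples. Divide by the batch reference median and then the clutch's control median.

Before ranking anything, color a principal component plot by phenotype, looking past the early components if deformity dominates them. Tally features going up and down at each dose. When fewer rise, ever more fall and larvae are badly delayed, suspect general toxicity and rank pathways from a lower dose. Those pathways remain associations until your rescue experiments test them.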